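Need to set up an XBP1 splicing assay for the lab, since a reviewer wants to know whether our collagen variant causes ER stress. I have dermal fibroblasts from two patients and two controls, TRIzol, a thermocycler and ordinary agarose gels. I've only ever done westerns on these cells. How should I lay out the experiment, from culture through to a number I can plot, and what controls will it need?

I'd use RT-PCR across the 26-nucleotide intron that IRE1 removes, and plot percent spliced XBP1.

Seed all four lines at similar passage in six-well plates, about 150,000 cells per well. Seed them on the same day and don't replate within 24 hours of treatment or harvest, as attaching and spreading can itself trigger splicing in some cell types. Give them fresh 50 µg/mL ascorbate daily for two to three days, since procollagen folds poorly without it even in controls, and harvest together at 80 to 90% confluence. For each line, include untreated, DMSO and positive control wells (2 µg/mL tunicamycin or 300 nM thapsigargin for four to six hours). Repeat on three separate passages.

Lyse in 1 mL TRIzol per well, adding glycogen at precipitation to make the pellet visible. DNase treat and reverse transcribe 500 ng RNA. Choose published human primers flanking the intron that give products around 150 to 250 bp, and start with 28 to 30 cycles, annealing near 58°C. Include no-RT and water controls, plus GAPDH to check the cDNA. Keep PCR setup away from the gel bench to prevent carryover.

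Run a 3% agarose gel until the doublet separates clearly. A third, slower band is usually a hybrid of the two products, so assign half its signal to each. If separation is poor, digest with PstI, which cuts only the unspliced product. Measure unsaturated bands in Fiji, subtract background, and calculate 100 times spliced divided by the sum of spliced and unspliced. Plot each donor separately with the repeats visible, remembering that you have two donors per group, so the comparison is mainly descriptive.

Expect little splicing in untreated controls and mostly spliced product in the positives. Chronic stress may give only a small increase, for which isoform-specific qPCR is better if you can borrow a machine. Some misfolded collagens, particularly triple-helical variants, barely activate this pathway, so harvest parallel wells for westerns of BiP, phospho- and total eIF2α, and intracellular versus secreted procollagen. Those will make even a negative splicing result useful to the reviewer.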